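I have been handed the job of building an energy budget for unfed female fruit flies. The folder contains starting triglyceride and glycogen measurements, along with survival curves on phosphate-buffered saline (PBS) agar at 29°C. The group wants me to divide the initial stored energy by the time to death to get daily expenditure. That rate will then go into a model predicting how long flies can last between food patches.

My division assumes that death marks empty stores. PBS can shorten survival by days, which would inflate my rate. I need new curves on 2% agar containing only the published holidic diet's salts, trace metals and buffer, where survival can reach about ten days at most. Evidence is thin and offers no correction factor, so I will run PBS alongside, plus a pH-matched mineral medium without the buffer's calorie-bearing acetic acid. I will also measure triglyceride and glycogen near death and subtract what remains before dividing.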